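Can a drug's apparent effect arise without the drug? Plant stem pieces shaken in medium with solvent alone sometimes yield shoots with doubled chromosomes, possibly through stress. A breeder who credits every such shoot to a division blocker overrates it. Any delivery procedure may produce the outcome expected of its cargo.

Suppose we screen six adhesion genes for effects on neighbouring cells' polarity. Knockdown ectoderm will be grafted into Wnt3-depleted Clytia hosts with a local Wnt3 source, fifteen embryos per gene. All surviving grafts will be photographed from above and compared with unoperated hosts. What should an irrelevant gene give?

Surgery, like shaking, accompanies every treatment, so its effects will be assigned to the gene. Expect occasional false hits. An incompletely integrated graft, typically a protruding rosette ringed by elongated cells, can itself become an aboral pole and reorient distant cells, probably through strain or altered adhesion.

Include grafts lacking only the candidate knockdown. Because the artefact is intermittent, also reconstruct each uncompressed embryo from cortical actin images, score integration before polarity, and infer function only from flush, undistorted patches. For comparison, core polarity knockdowns appear to reverse aboral neighbours while sparing oral and lateral ones. Proximity to Wnt3 masks this, so place grafts well away from the source.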